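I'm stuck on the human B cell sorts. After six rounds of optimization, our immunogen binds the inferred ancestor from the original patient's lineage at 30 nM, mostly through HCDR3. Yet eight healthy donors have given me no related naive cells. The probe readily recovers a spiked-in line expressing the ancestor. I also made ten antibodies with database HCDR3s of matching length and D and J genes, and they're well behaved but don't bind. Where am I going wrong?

You've most likely optimized for one patient's HCDR3, whereas your donors make their own junctions. Six rounds against a single ancestor can build dependence on junctional residues that other people rarely make, including somatic mutations the inference missed. Your ten nonbinders point that way, while the spike-in only shows that you can recover a strong binder.

First check whether those ten also match the D reading frame and motif position, and carry the ancestor's light chain. Otherwise they may not be fair tests. Then swap the ancestor's junctions with those from two or three database antibodies, in both directions, and measure binding. If binding follows the junctions, map the responsible residues and look up their frequency in naive repertoires.

That frequency also tests the other possibility, undersampling. At one in ten million, you'd need about 30 million naive cells for a 95% chance of encountering one, before light chain restrictions and sorting losses.

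I'd pause the sorts and rebuild the bait. Search unexposed repertoires for your D-J junction with each ambiguous position as a wildcard, counting clonotypes once per donor. Take the commonest residue if it holds across donors, even if it's neither mature nor D-encoded.

That alone may not give you breadth, so return to an earlier, more diverse library. Select against the revised bait and several properly matched HCDR3s, using multivalent binding and the junction hybrids as stepping stones. Reward breadth even at some cost in ancestor affinity, and resume sorting when you bind antibodies withheld from selection, using a micromolar spike-in to check sensitivity.

If the essential junction proves both rare and irreplaceable, move to another lineage against the same epitope.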